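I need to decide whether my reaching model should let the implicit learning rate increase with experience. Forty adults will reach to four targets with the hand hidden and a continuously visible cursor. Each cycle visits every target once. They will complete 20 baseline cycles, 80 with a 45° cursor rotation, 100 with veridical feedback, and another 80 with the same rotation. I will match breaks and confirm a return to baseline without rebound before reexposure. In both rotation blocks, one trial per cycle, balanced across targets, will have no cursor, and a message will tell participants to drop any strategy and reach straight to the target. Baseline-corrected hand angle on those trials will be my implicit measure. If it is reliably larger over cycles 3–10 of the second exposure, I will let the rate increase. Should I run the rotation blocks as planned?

A hundred cycles of veridical feedback, with a confirmed return to baseline and no rebound, make leftover adaptation an unlikely source of a second-block advantage. Matched breaks take care of unequal forgetting. My probes will cost a little learning because they lack feedback, but that cost is the same in both blocks.

What will differ is where people aim. A 45° rotation is obvious, and participants who gradually found a strategy the first time will probably retrieve it almost immediately the second time. Cycles 3–10 fall just where that difference should be greatest. Implicit adaptation is strongest near the direction a person aims and falls off on either side. When I ask for a reach straight to the target, I sample the flank of that curve, and I sample farther from its peak the more they have been re-aiming.

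Could that be large enough to matter? For illustration, I take a Gaussian curve with a standard deviation of 30°. Aiming 15° from the target in the first exposure would let my probe register about 88 percent of the adaptation, while aiming 30° away in the second would give about 61 percent. Learning would have to grow by roughly 45 percent just to look unchanged. Spillover from targets 90° apart would only partly offset this, and forty participants cannot average away a shared bias. I could keep the rate fixed when it really rises. Nor would a positive result be entirely safe, since any failure to drop the larger second strategy would inflate the probes.

Aim reports would help me model this, but the correction would depend on a curve I have not measured. I would rather hold aim still, accepting that my answer will concern adaptation without strategic compensation.

I am fairly confident that aiming would differ, though unsure whether the rate changes at all. So I will replace both rotation blocks with a cursor clamped 45° from the target, telling participants to ignore it and always reach straight to the target.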